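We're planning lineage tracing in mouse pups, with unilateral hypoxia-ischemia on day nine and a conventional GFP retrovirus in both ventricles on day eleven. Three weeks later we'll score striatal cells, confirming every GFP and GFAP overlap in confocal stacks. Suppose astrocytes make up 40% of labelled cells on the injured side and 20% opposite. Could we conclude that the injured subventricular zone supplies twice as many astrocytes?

Best answer: Most people will worry about false overlap with reactive astrocyte processes, but your confocal stacks address that. The harder issue is that each percentage has its own denominator, and your intervention may change one of them. A smaller divisor flatters whatever sits above it. Biochemists meet this when catching a protein on bait-coated beads: less bait can survive washing when the partner binds badly, so dividing by recovered bait makes a weak binder look better.

Your divisor is all the GFP cells. Forty astrocytes among 100 cells and forty among 200 would give your result with no extra astrocytes at all.

In neonatal rats, retrovirus injected two days after this insult does label fewer cells on the injured side. The probable reason is that it needs dividing progenitors, which are acutely depleted even while the hardier stem cells multiply. In your mice that is a suspicion, so check it by counting labelled cells on both sides 48 hours after injection, with hypoxia-only shams to test the contralateral baseline. Plan your tissue needs from those counts.

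At three weeks, divide the injured striatum's labelled total by the opposite one's. Your doubled share means more labelled astrocytes only if that ratio exceeds 0.5, and twice as many only if it is about one. Report counts and shares together, and consider selective death before claiming a fate switch.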